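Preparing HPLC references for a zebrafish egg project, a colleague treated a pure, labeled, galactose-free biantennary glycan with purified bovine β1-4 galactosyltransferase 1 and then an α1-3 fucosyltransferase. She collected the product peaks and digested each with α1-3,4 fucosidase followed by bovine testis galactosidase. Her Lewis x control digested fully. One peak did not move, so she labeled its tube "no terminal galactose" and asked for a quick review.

Her label is sound. Resistance to both enzymes would be ambiguous in glycans extracted from zebrafish eggs, where a Galβ1-4Gal cap can defeat the galactosidase and shield the fucose as well. Her material, however, was built from a defined precursor with a transferase that puts galactose on GlcNAc, so it has no such cap. Her control therefore represents the galactosylated antennae she could have made. The unmoved peak is most likely leftover starting material, and she can go ahead with the usual reading and no further structural checks.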